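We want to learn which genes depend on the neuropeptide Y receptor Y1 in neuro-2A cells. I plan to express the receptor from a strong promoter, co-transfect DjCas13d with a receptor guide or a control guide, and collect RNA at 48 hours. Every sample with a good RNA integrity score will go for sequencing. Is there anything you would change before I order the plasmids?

Order hfCas13d as your first choice. When DjCas13d targets a plentiful transcript in transfected neuro-2A cells, hundreds of other genes usually change, and they could pass for receptor signalling. Good integrity scores won't exclude this. With the same spacer, hfCas13d disturbs far fewer and silences about as well. Because findings vary between laboratories, pilot both in triplicate with a separate, untargeted mCherry gene. Measure receptor knockdown and mCherry loss against each enzyme's own control guide. If hfCas13d silences enough and loses no more mCherry, use it, even if DjCas13d silences slightly better.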